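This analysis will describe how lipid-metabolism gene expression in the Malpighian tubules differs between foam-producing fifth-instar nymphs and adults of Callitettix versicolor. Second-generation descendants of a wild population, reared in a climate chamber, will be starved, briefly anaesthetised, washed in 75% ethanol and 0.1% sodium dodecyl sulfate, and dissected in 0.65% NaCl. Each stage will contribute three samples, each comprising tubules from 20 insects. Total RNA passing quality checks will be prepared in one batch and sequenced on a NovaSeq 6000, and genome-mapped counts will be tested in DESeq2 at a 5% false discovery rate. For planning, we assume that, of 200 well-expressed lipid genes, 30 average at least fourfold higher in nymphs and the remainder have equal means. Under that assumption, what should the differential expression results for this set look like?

The main thing I would consider is library composition. Nymphal spittlebug tubules help make the foam, so abundant secretory transcripts could take a large share of reads and make unchanged genes look lower in nymphs. However, DESeq2's median-of-ratios normalisation is resistant to a minority of dominant transcripts. Even if they took half the reads, well-expressed genes would retain ample counts. Serious bias would require much of the transcriptome to shift in one direction, which nothing here suggests. Estimate size factors from all genes before extracting the lipid set.

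Variation between pools could also hide real differences with only three samples per stage. Taking a rough between-pool coefficient of variation of 20 to 30%, reasonable for pools of 20 chamber-reared insects, the standard error of a log2 fold change is about 0.25 to 0.35. A fourfold difference is two log2 units, or roughly six to eight standard errors, so a gene would need to be much noisier than that to be missed.

You should therefore see all or nearly all of the 30 genes called significantly higher in nymphs, with estimated nymph-to-adult log2 fold changes around 2 or above. Those close to fourfold may be estimated slightly below 2. The other 170 should cluster around zero and be mostly nonsignificant, with perhaps zero to a few false positives in either direction. The 5% false discovery rate applies to the genome-wide list of calls, so it does not fix the exact number within this set.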